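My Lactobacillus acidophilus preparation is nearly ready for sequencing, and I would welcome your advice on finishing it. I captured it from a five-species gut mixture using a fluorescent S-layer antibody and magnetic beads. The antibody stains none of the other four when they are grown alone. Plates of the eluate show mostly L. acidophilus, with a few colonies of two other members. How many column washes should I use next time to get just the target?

Plates like yours can arise when other species adhere to correctly labelled cells and follow them onto the magnet. Extra washes are unlikely to break that attachment.

After binding antibody and beads, pellet and wash the cells, removing all serum because it inhibits trypsin. Give them 15 minutes at 37 °C in 0.25% trypsin-EDTA, then run your column. This can detach the neighbours while the target stays fluorescent and magnetic.

Evidence across antibodies is lacking, so compare recovery against an untreated half, and verify purity by culture and sequencing.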